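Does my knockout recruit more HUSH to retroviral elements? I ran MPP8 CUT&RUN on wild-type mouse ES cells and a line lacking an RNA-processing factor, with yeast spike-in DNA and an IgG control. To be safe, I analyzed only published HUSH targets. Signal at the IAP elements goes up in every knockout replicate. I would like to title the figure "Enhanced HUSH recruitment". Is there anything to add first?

Best answer: Add TASOR CUT&RUN in both genotypes, ideally using an endogenous tag. MPP8 also binds chromatin without HUSH, notably at TRIM28-bound LTR elements, so it can rise at genuine targets while HUSH leaves. Spike-ins cannot tell you which complex carried it. Split your targets by TRIM28 occupancy, keeping LINE-1 and LTR elements apart, and calculate log2(knockout/wild type) for each protein in each group. Read HUSH occupancy from TASOR. If TASOR falls where MPP8 rises, report HUSH loss with increased independent MPP8 binding. Until then, title the figure "Increased MPP8 binding".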